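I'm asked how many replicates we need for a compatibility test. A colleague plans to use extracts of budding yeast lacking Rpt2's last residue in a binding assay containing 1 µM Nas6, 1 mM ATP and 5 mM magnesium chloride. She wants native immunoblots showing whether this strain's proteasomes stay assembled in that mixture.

Such a small change may leave a part working, and a remnant can count for a lot, as when a few bacteria survive in irradiated soil and multiply on rewetting. Here two of the three docking residues remain, possibly still gripping the core particle. Indeed, Rpt2 mutants respond detectably to Nas6 only when all three go, so this allele could make the tail seem dispensable.

But she isn't asking what the tail does. She needs to know whether these particular proteasomes survive her mixture, and if leftover contacts keep them together, the answer is still yes.

I'll use her strain as it is: three independent extracts, each split with and without Nas6, and scored for doubly capped proteasomes and free regulatory particle.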